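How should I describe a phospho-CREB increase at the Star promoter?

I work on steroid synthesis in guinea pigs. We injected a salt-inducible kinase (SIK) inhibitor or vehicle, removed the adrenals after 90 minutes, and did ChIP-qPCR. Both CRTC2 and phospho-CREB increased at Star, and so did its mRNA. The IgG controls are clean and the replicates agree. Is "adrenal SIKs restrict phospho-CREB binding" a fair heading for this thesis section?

That heading needs more support, because you treated the pituitary and everything else along with the adrenal. An inhibitor acting low in a pathway can raise the hormone at the top, and the tissue may then give a full hormonal response. In mice, YKL-05-099 can raise parathyroid hormone and kidney enhancer phospho-CREB, whereas SK-124 can recruit CRTC2 without doing either. Reports of that rise are inconsistent, and it does not establish what happens to your upstream hormone, ACTH, so measure it.

Collect plasma from half an hour to a day after dosing, including 90 minutes. Handle vehicle animals identically, since stress releases ACTH. Then repeat the ChIP with an inhibitor from another chemical family, chosen because it leaves ACTH unchanged. Include an ACTH-injected group with its own time course.

Whatever both inhibitors do is probably due to SIK inhibition. Phospho-CREB that appears only with ACTH and an ACTH-raising drug is probably secondary, provided the other drug demonstrably recruited CRTC2. Blocking ACTH signaling should then abolish that gain while direct effects persist.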